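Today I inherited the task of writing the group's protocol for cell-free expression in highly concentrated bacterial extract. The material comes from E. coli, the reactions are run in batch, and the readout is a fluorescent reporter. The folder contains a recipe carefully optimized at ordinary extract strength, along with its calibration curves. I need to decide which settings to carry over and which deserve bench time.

Which settings depend on the amount of extract? Magnesium comes to mind, but the one I must not inherit is the nucleoside triphosphate (NTP) level. It was chosen in dilute extract, where more NTPs become inhibitory. Thick extract has a higher optimum, and at the old level it can yield far less than the ordinary reaction, even with magnesium adjusted.

So NTPs get their own tube. My baseline is 1 mM apiece for ATP and GTP and 0.67 mM apiece for CTP and UTP. I will measure extract protein, then cross ordinary and target concentrations with single, double and triple NTPs, going as far as sixfold if the curve keeps rising. Magnesium comes next, since every baseline dose adds about 3.3 mM of nucleotide that binds it. I also need a readout that separates reporter from extract autofluorescence.

Double or triple should get back much of the lost output. That guidance comes from one way of preparing extract, so I want to see it hold on different days with ours. The protocol will say to titrate again after any change of extract concentration or energy source.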